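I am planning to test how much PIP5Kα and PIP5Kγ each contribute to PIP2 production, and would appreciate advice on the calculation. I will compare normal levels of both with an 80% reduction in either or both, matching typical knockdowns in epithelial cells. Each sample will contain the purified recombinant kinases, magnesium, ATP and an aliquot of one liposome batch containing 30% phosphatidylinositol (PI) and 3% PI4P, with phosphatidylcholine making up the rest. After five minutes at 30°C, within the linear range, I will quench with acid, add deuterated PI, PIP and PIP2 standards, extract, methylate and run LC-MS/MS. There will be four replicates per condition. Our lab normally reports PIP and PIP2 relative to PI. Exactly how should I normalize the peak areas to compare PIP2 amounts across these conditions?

We need the calculation to remove differences in recovery, instrument response and liposome input without removing the kinase effect. The deuterated standards handle the first two, since they go in before extraction and methylation. Dividing by PI handles the third, provided PI is independent of the condition.

Could lowering the kinases change PI? In cells we might worry about altered synthesis or turnover, but here we have purified enzymes and one liposome batch, with no PI synthase, PI 4-kinase or lipase added. Every tube starts with the same ratio of PI to PI4P.

Could the kinases consume PI directly? They can phosphorylate it weakly, and we do supply more PI than PI4P, but they strongly prefer PI4P. Even if we converted a tenth of the PI4P and lost an equal amount of PI, the denominator would fall by only 0.1 × 3/30 = 1%. A short reaction in the linear range gives us little reason to worry.

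Might PI be a poor guide to PIP2 recovery? It would be on its own, because the more highly charged lipid extracts and methylates differently, but we correct each against its own standard first. We could consider dividing by PIP instead, but that is the substrate being consumed, so it would tend to exaggerate differences.

We can therefore keep the lab's usual normalization, and I am confident it suits this design. For each sample, we calculate (PIP2 area/deuterated PIP2 area) divided by (PI area/deuterated PI area). With equal standard additions throughout, that is enough to compare conditions. For an estimated molar ratio, we multiply by the moles of PIP2 standard over the moles of PI standard. We treat PIP the same way with its own standard.

Finally, we divide each replicate's PIP2/PI value by the mean for normal levels of both kinases, and report the mean and spread of the four replicates. If the enzymes act additively, we expect the double reduction to give about 1 − 0.8 = 0.2 of control, with the two single reductions showing how the activity is shared.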